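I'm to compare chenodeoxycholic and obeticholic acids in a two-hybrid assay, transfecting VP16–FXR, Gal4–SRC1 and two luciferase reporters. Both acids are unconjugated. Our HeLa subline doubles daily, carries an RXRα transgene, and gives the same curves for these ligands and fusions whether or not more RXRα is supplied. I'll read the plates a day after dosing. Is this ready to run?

Uptake is the obvious worry, but these unconjugated acids work without an added transporter.

What makes me pause is that I'm transfecting only two members of a larger assembly. Binding can look feeble when something that adds contacts or steadies a shape is left out. Some antibody fragments, for instance, recognise their receptor on cells only with a drug bound, possibly because selection favoured those that touch both.

FXR's usual companion is RXR. In ordinary HeLa cells, omitting it can hide SRC1 recruitment by weaker bile acids, and PGC-1α recruitment even by a potent agonist, although Gal4 handles the DNA binding. The cells' own supply is probably too small.

For that to mislead me, though, RXR has to be limiting, and then adding more would change the curves. In our subline it doesn't, with exactly the ligands and fusions I'll use. I'll run the mix as written and report firefly/Renilla relative to vehicle.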